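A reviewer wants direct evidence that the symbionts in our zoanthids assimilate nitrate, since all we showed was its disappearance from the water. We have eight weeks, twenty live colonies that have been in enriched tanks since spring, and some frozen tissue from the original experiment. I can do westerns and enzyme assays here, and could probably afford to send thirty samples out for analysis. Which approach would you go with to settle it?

I'd use 15N-nitrate labelling and send isolated symbionts for isotope ratio mass spectrometry. That demonstrates incorporation, whereas westerns and enzyme assays only show capacity.

- Book the analysis now, and return the colonies to the original nutrient conditions for two to three weeks, since enrichment, especially with ammonium, can suppress nitrate use. Cut fragments now so they can heal.

- Split five colonies across labelled light, labelled dark and unlabelled treatments. Analysing host and symbiont fractions separately makes thirty samples.

- Incubate for four to six hours in filtered seawater with 98 atom% 15N-nitrate, at your original concentration or about 5 to 10 µM. A short pulse limits transfer to the host.

- Rinse, homogenise, and separate by gentle centrifugation. Wash the symbionts repeatedly and check them microscopically, using Percoll if sand or host debris persists. Precipitate both fractions with cold TCA to remove unassimilated nitrate.

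- Dry and ship by week four, typically with 50 to 100 µg of nitrogen per sample. Handle unlabelled controls first, and warn the facility about the enrichment.

Symbiont enrichment well above both the controls and the host should settle it, particularly if light increases it. A nitrate reductase band from the frozen tissue would link this to the original experiment, but nitrogen-replete symbionts can give a blank western even while assimilating nitrate. For a better chance of a supporting band, hold spare fragments, unfed for two weeks, in nitrogen-depleted seawater for 24 hours, then add 50 µM nitrate in the light. Sample at zero, three and six hours, since the signal can be brief and its timing in zoanthids is uncertain.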